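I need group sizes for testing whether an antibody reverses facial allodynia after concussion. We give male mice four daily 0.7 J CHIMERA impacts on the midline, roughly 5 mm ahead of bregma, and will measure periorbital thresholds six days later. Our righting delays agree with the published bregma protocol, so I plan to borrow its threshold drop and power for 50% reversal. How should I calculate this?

Your impacts land 5 mm ahead of bregma, where thresholds may stay near sham despite delayed righting. The antibody could have almost nothing to reverse. Move the contact point over bregma, confirm it by inking the piston, and pilot against sham. Evidence for this site dependence is limited, so include your present position at equal energy if you hope to keep it. Then use n ≈ 16 × (SD/d)² per arm, where d is half your pilot's threshold drop and SD is the between-mouse standard deviation. This gives about 80% power at a two-sided 5% level.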